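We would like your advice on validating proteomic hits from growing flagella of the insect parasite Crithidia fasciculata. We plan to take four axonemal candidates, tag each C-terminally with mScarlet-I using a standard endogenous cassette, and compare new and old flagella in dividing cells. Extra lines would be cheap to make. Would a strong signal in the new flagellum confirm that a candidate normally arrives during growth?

It would show that the fusion arrives then. In procyclic Trypanosoma brucei, C-terminal tagging disrupts the old-flagellum preference seen for two N-terminally tagged ponticulus proteins. Three accounts compete, with no clear leader: swapping the 3′ untranslated region may change expression, the tag may loosen interactions that postpone incorporation, or the fusion may get into growing flagella without assembling. The effect is not universal, so in Crithidia it is something to check for.

Make a second line for each hit with mScarlet-I at the N-terminus and the native 3′ untranslated region intact. Confirm that both cassettes encode mScarlet-I, as the slower original mScarlet can mimic late arrival.

In cells where you can tell the flagella apart, measure background-corrected intensity per micrometre and plot the new-to-old ratio against new flagellum length. Neither terminus automatically wins a disagreement, so take conflicting candidates to antibody staining in untagged cells. As lines are cheap, make all eight, and accept entry during growth where both ratios stay near one.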